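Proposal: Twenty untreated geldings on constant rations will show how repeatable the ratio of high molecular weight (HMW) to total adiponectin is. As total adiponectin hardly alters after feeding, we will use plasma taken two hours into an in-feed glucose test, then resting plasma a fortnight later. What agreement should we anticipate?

Review: You infer steady proportions from a steady amount, but constituents can trade places without disturbing their sum. In inflamed mouse lungs, for instance, dendritic cell counts can stay flat during depletion because one subtype expands as another is lost.

Your denominator is like that count, and your numerator like a subtype. Expect the ratio to be lower at the second visit, which you would misread as poor repeatability.

The glucose meal, through an unknown mechanism, raises HMW by some 20–50% while leaving the total apparently unchanged, so post-test and resting ratios aren't replicates. Withhold hay and concentrates for at least three hours on both days, and measure both forms in blood drawn before any meal.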